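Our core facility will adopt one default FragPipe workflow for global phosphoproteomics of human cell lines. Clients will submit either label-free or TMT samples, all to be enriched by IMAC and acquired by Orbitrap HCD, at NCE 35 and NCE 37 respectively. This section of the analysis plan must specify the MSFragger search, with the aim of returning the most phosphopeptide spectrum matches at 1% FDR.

We will remove phosphate from the variable modifications and search in labile mode, with offsets of 0, 79.96633, 159.93266 and 239.89899 Da on S, T and Y. Much of the phosphate detaches at our energies. Allowing both forms looks safer, but offsets alone should exceed that hybrid by about 15% in label-free matches and a few percent in TMT matches. Summed offsets cannot place multiple phosphates, so every project will then go through PTMProphet in lability mode, without the phosphoric acid neutral loss, and we will report confident sites separately from matches.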